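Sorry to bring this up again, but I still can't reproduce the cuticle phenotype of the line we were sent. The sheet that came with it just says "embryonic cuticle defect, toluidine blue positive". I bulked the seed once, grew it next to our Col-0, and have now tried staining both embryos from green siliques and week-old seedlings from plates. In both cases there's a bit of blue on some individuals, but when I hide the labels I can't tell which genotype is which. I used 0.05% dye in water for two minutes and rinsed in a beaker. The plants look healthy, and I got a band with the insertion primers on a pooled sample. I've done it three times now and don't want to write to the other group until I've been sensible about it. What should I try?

First check that the line is homozygous, since a pooled band only shows that some plants carry the insertion. Genotype about 16 individually with both insertion and flanking primer pairs, alongside Col-0, and keep seed from homozygotes. If there are none, look for aborted seeds in heterozygotes.

Next, stain undamaged embryos that fill the seed but haven't dried. Green siliques span many stages, and even Col-0 only starts excluding dye around mid torpedo. Use 0.05% dye with 0.4% Tween 20 for one minute, longer if needed, and rinse five times. Score plenty, as only some may stain. Include a known leaky mutant such as gso1 gso2. If that stays pale, the assay is at fault.

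Four-day dark-grown seedlings are supporting evidence only, since leaks can arise after germination. Score cotyledons, flooding and rinsing on the plate, because handling causes blue patches.

I'd write now anyway. Asking for their protocol, stage, seed genotype and a photo is routine after three attempts.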